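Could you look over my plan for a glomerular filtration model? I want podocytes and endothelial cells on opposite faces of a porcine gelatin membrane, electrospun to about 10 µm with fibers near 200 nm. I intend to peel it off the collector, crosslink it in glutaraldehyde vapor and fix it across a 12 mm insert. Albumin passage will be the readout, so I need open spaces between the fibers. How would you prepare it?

Thin gelatin on a thick polyvinylpyrrolidone (PVP) fiber mat retains its fiber shape and diameter through one to two hours of room-temperature glutaraldehyde vapor. The PVP becomes a brittle film that can carry it into the insert and then wash away. Peeled gelatin can fuse or tear, although yours may manage perfectly well.

Prepare bare, foil-backed and PVP-backed pieces from one session. In a hood, give each 90 minutes over 25% glutaraldehyde in matching separate jars. Compare electron micrographs before treatment, afterward and after washing. Keep bare membranes if they remain fibrous and mountable; otherwise, start with PVP.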